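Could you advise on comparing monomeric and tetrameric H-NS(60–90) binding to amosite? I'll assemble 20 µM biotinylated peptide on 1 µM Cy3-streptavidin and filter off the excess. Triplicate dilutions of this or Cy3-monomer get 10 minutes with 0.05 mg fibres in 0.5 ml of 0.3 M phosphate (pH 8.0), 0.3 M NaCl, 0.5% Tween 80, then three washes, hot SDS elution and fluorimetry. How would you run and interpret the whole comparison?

The fluorimeter reports Cy3 that survives three washes and is then released by SDS. It cannot tell whether the peptide held it there. Streptavidin or dye could adsorb to amosite, and probe could stick to the tube. High phosphate, salt and Tween should keep this modest, but only the tetramer carries streptavidin, so any scaffold binding would mimic avidity. Biotin-blocked Cy3-streptavidin and fibre-free blanks measure that background, and moving the fibres to fresh tubes before elution reduces it. If the peptide contributed nothing, the tetramer would match the scaffold control.

The two probes also differ in dye number and brightness, potentially by several fold. Each needs its own standards, heated in the same SDS, to convert fluorescence into moles. Eluates should be cleared of fibres, with a spike into fibre-only eluate checking for quenching.

Finally, retention is not equilibrium binding. A weak monomer can dissociate during washing while a tetramer stays attached, exaggerating the affinity difference. Conversely, ten minutes may be too short at low concentrations, and the fibres may deplete the probe, since 1 nM is only 0.5 pmol here. These effects could shift fitted constants severalfold, but are unlikely to invent a large tetramer advantage.

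The comparison is workable. The fivefold peptide excess over biotin sites should load the streptavidin, and repeated passes through a roughly 30 kDa filter should remove competing free peptide. Both probes can then be titrated from roughly 0.1 nM upwards, extending the monomer into the micromolar range, with identical brief washes and unbound probe measured in the first supernatant. A longer incubation and a lower fibre mass will test the midpoints. The likely result is tetramer binding at much lower concentrations, even after counting its four peptides. This supports avidity, and should be reported as a ratio of apparent affinities under these washing conditions.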